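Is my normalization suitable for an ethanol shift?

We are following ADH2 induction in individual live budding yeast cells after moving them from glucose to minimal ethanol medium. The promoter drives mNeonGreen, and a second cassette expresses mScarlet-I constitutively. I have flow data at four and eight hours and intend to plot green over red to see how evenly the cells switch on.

Best answer: Only some cells acidify strongly after this shift, and they lose mNeonGreen brightness while keeping mScarlet-I, however alike the tabulated pKa values look. Even uniform induction can thus give two ratio peaks.

Have ADH2 drive mScarlet-I instead, and retest induction. Remove doublets and budded cells, then plot red height divided by forward-scatter height. Avoid dividing by green, which makes acidic cells look overinduced. Shift constitutive controls for both colors alongside, checking whether green splits and confirming that red follows scatter and forms a single peak once normalized.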